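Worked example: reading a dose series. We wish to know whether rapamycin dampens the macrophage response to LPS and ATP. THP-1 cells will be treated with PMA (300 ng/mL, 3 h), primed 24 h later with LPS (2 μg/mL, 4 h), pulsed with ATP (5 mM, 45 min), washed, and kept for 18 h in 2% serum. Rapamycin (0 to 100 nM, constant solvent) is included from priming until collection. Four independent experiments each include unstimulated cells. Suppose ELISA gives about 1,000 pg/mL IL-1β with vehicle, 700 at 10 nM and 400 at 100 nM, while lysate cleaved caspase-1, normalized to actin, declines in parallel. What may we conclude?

The LPS and ATP routine was largely worked out in mouse macrophages, where LPS builds up pro-IL-1β but releases little until ATP arrives. PMA-treated THP-1 cells keep those steps less separate and can release mature IL-1β with LPS alone. Your wash also discards whatever came out during the ATP pulse, so the ELISA measures the following 18 hours of release, a substantial part of which may not need ATP. That would matter for a claim about ATP-triggered inflammasome assembly. It matters much less for your question about the combined stimulus, since every dose gets the same stimulation and collection window. For the decline to be merely a timing effect, rapamycin would have to push much more IL-1β into the discarded medium, and there is little reason to expect that.

Cell loss could also lower the concentration, but explaining the whole effect would require losing about 60% of the producing cells. Rapamycin at these doses is mainly cytostatic, and PMA-treated cells have largely stopped dividing, so such a loss within a day is unlikely. Having fewer cells would also not, by itself, reduce cleaved caspase-1 relative to actin. Because active caspase-1 is released too, the lysate blot is only supporting evidence, but it agrees with the ELISA.

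Provided the unstimulated cells are low and the trend holds across the four experiments, you may conclude that rapamycin dose-dependently dampens IL-1β output from these LPS- and ATP-treated THP-1 macrophages, by about 30% at 10 nM and 60% at 100 nM over the collection period, with less cell-associated cleaved caspase-1. As the drug is present from priming onward, the result does not say which step it affects. An LPS-only arm, a pro-IL-1β blot and an assay of the pulse medium would help locate that step.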